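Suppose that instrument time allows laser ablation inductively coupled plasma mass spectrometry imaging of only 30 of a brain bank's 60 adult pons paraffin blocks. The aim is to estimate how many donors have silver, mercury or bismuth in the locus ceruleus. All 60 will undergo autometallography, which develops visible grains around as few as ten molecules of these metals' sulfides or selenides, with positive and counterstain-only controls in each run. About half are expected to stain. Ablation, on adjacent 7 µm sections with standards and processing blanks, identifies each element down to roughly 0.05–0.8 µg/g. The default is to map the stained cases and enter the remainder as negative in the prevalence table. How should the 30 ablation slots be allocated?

So the default spends every slot on stained cases, which tells us which metals they contain. But the prevalence then rests on the unstained half being truly negative, and none of those gets checked. At first that seems safe, because a method that responds to ten molecules sounds far more sensitive than ablation.

Ten molecules of what, though? They have to be sulfides or selenides, clustered and accessible enough to seed a grain. Metal bound to protein thiols, or present as methylmercury, needn't do that. Ablation atomizes the tissue and detects the element whatever its chemical form. A donor could therefore be well above the ablation limit and still not stain. The positive control shows that development worked, and the counterstain-only control helps distinguish pigment from grains, but neither shows that all the metal is stainable.

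Would that matter? If a third of the unstained donors had detectable metal, prevalence would move from 50% to about 67%. I don't know the real fraction, and the default could never reveal it.

What about errors the other way? Neuromelanin could be mistaken for grains, but the counterstain comparison addresses that, and blanks address processing contamination in ablation. Adjacent 7 µm sections should sample much the same neuronal population. Some stained cases still deserve mapping to confirm which elements are there, although sparse deposits could stain while falling below the ablation limit. Since you're counting donors with any of the three metals, a slot generally adds more in the unstained group. Sampling 20 of those 30 would estimate their positive fraction to within roughly 13 percentage points, or about four donors overall.

I'd stain all 60 first, then randomly choose 20 unstained and 10 stained blocks for ablation. Estimate the prevalence of ablation-detectable metal by weighting each group's positive fraction by its size, with a confidence interval and the staining results alongside. Enter the unmapped, unstained donors as unstained and untested by ablation, rather than as negative.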